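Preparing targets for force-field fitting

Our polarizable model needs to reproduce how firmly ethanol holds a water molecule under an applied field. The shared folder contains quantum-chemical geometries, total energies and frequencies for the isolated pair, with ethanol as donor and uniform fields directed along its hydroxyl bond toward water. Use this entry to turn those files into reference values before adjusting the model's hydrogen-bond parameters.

1. Optimize both monomers at every field, dipoles aligned. Otherwise, their own field stabilization contaminates the fitted attraction.

2. Fit to D(F) = E_ethanol(F) + E_water(F) − E_pair(F), defined identically in the model. Contact length and stiffness can miss changes in well depth.

3. Check the donor O–H red shift, with lone ethanol as a control, because it qualitatively corroborates strengthening above roughly 0.5 V/Å.

4. Sample extra fields near that loosely known threshold and prioritize D, because red shifts there can accompany unchanged or slightly weaker binding.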